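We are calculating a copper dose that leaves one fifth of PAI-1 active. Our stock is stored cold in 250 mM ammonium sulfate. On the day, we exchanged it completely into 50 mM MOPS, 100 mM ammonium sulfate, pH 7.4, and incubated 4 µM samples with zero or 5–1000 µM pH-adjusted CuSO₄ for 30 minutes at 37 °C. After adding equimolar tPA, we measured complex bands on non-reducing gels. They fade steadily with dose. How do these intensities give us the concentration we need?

Start with what produces a band. Only active PAI-1 forms the stable complex with tPA, so within the linear range of the stain, the background-subtracted intensity is proportional to the active protein remaining.

Without copper, the protein becomes latent at a rate k₀, giving an intensity I₀ = A exp(−k₀t), where A represents the starting activity. With copper, it loses activity at a total rate k, giving approximately I = A exp(−kt). Dividing cancels A and leaves the fraction f = I/I₀ ≈ exp[−(k − k₀)t].

The extra rate, k − k₀, depends on the buffer during exposure. When PAI-1 meets copper in 250 mM ammonium sulfate, that rate is suppressed, and the midpoint moves from around 150 µM to above 1000 µM. Here the protein was fully exchanged into 100 mM salt before it met any copper. The storage buffer therefore plays no part in the reaction, and the ordinary calculation can proceed.

1. Subtract the background from every complex band.
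2. Divide each result by the copper-free control incubated for the same 30 minutes. An unincubated control would wrongly charge copper with the spontaneous loss of about a quarter of the activity.
3. Plot f against the logarithm of total copper concentration.
4. Find neighbouring concentrations c₁ and c₂ whose fractions f₁ and f₂ lie above and below 0.20.
5. Interpolate using log c = log c₁ + [(f₁ − 0.20)/(f₁ − f₂)] × (log c₂ − log c₁), and take the antilogarithm. Expect an answer above 150 µM. If no pair brackets 0.20, extend the series.
6. Confirm the dose on a fresh aliquot handled in the same way, at the protein concentration you will use.

At the target, k − k₀ = ln(5)/30, or about 0.054 per minute. Because time appears in the exponent, this dose applies to a 30-minute exposure, so keep that interval fixed in later work.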